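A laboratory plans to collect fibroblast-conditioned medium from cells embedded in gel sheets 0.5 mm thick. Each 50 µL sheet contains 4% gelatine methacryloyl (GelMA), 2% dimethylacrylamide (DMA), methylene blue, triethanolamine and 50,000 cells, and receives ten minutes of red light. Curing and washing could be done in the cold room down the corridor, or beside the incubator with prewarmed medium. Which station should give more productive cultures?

Oxygen supply is the customary concern with embedded cells, but sheets this thin and sparsely populated are readily supplied by diffusion. More significant is that living cells share the mould with a small reactive ingredient during a brief cure. Solidification needs only part of such an ingredient to react. The rest stays in contact with the cells until it is removed, so the conditions during that whole interval govern the injury.

In these sheets, roughly four fifths of the double bonds may remain when the lamp goes off. The harm done by free DMA happens to depend strongly on temperature, probably because cold slows its uptake. Beside the incubator, half or more of the fibroblasts may die. The collected medium would be short of secreted factors and contaminated with the contents of dead cells, and its weak activity might be attributed to encapsulation itself.

The cold room is therefore preferable, because quick handling followed by warm washes leaves cells exposed when they are most vulnerable. Support comes from one fibroblast line, and the contribution of cold washing has not been isolated.

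Chill the moulds and medium, and add cells to ink that is as cool as can be pipetted. Cure at 4 °C, having confirmed that a cell-free sheet made this way survives an hour at 37 °C, since cold setting can pass for crosslinking. Standardise the chilling time and measure stiffness, which prior chilling raises in some GelMA recipes. Give each sheet two ten-minute washes in 3 mL of medium at 4 °C, change the medium again, and only then incubate.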